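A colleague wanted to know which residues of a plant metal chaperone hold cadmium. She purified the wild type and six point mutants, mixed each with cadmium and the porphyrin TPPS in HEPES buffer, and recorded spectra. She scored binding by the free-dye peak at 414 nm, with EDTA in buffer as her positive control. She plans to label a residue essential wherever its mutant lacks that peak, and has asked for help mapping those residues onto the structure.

The map should wait, because a mutant without a peak may still bind cadmium. Proteins can capture released TPPS and shift its absorbance toward the cadmium complex at 432 nm. A mutation could therefore change the score just by changing dye binding. Her EDTA control contains no protein, so it cannot expose this.

She should repeat the panel with 0.1% SDS, which suppresses the dye–protein interaction. The final mixture is 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, with SDS added once the 432 nm band forms. Each variant goes in at about 0.05 mg/mL. Binding appears as a gain at 414 nm and a loss at 432 nm against a protein-free blank. Lysozyme at 0.1 mg/mL provides a negative control, and EDTA added alongside each variant must produce the 414 nm peak.

The recipe is qualitative and has had little testing, and SDS might unfold a fragile mutant. Before calling any residue essential, she should confirm the loss by calorimetry without dye or detergent.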